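Can a tag be harmless in one sample and harmful in the next? On a DNA-binding protein, it can spare the intact form yet weaken a shortened one, so that the deleted domain looks essential. It probably covers a backup binding surface. What a label costs depends on which contacts are in use.

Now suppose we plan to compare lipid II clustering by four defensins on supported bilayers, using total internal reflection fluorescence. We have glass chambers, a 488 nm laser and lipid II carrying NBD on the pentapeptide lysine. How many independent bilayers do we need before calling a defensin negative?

Again one label is shared by samples that may rely on different contacts. NBD corresponds to the tag, and the pentapeptide to the covered surface. A defensin that needs that stem could score negative on every bilayer, and replication would only make us surer of the mistake.

In giant vesicles, lysine labelling hides one defensin's clustering, probably through dye interference, although that side chain stays mobile in the complex. On flat bilayers we should suspect it too.

So settle the probe before the replicate count. Unless membrane data clear the stem, place NBD at the tail's far end, and start with, say, three bilayers per defensin. Call one negative only when atomic force microscopy with 1 mol% undyed lipid II also shows no assembly.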